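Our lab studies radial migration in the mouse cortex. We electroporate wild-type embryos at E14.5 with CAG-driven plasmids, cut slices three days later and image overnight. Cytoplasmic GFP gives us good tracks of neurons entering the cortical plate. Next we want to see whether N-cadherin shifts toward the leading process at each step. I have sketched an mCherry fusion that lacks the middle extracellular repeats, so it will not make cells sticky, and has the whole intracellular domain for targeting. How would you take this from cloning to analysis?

Take the intracellular domain out of your sketch. An overexpressed cadherin that cannot adhere but still carries its tail is built like a dominant negative, probably tying up catenins that native N-cadherin needs. You could get well-polarized neurons that never reach the cortical plate. Going back to full length also risks arrest. A tailless reporter can still localize, because it associates with intact cadherin in the same membrane.

1. Clone, in order, the signal peptide, prodomain, EC1, EC5, transmembrane segment, the few charged residues that follow it, and mCherry. EC2–EC4 and the rest of the tail should both be absent.
2. Preferably, induce expression as migration begins. Evidence for tolerance is sparse and comes from timed induction in zebrafish neurons, so three days under CAG needs its own test.
3. Make that test on your brightest neurons. They should set out, travel and orient like neighbors without the reporter, which you can track with an independent label. Electroporate other embryos with the ectodomain-deleted, tail-bearing form as a positive control for disturbed migration.
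4. In a separate preparation, coexpress full-length N-cadherin carrying another tag. Look for overlapping signal and co-immunoprecipitation.
5. Include a membrane marker in the slices so that Golgi and vesicles ahead of the nucleus are not counted as surface clusters.
6. Split each neuron lengthwise into thirds and calculate share = fluorescence in that third / whole-cell fluorescence. Compare resting frames with elongating frames, because an overall average would blur the shift you want.
7. To learn whether existing clusters move forward, exchange mCherry for a photoconvertible protein, mark a small patch and track it through one complete step.

Agreement with a tagged cadherin does not guarantee a perfect match to the native protein, so use a knock-in if exact proportions matter. Do not use this reporter in N-cadherin knockout cells, for rescue or to study tail regulation directly.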